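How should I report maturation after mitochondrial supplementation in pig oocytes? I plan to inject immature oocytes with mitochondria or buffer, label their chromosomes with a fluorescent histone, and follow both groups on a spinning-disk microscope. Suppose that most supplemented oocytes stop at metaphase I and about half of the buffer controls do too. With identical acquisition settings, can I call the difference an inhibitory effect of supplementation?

You first need division rates from oocytes that were never filmed. Identical settings give equal exposure, but the resulting stress cancels only if both groups tolerate it equally. Losing half of your controls would be a particular reason to look.

The known example is in mice. Germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex mostly miss anaphase under confocal time-lapse, yet escape that block when imaging is omitted. Whether injected pig oocytes behave similarly is unsettled, so begin with this check:

1. Give all oocytes the histone reporter, plus mitochondria or buffer.
2. Divide each group between the microscope and the incubator.
3. Count polar bodies in all four sets at the same maturation time, and verify segregation with spreads.
4. Repeat with separate ovary collections.

If the gap occurs only on the microscope, describe it as a failure under live imaging. Lower illumination or a better chamber would then be worth trying, provided you verify that division recovers. For the effect of supplementation itself, report the difference between the two incubator sets.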